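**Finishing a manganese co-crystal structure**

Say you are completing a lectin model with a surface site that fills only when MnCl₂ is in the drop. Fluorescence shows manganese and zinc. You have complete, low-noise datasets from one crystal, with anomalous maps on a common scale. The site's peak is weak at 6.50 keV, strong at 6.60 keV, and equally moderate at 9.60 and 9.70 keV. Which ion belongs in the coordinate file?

Most people would first try the metal they added, and here that is right.

1. Read the zinc pair already in hand, because a site filled by manganese salt may contain zinc that nobody added. That would raise the peak between 9.60 and 9.70 keV, and yours stays level.
2. Read the manganese pair, because a jump identifies the element. Yours jumps between 6.50 and 6.60 keV.
3. Build and refine manganese, since it is the only detected metal whose edge changes the signal at this site.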